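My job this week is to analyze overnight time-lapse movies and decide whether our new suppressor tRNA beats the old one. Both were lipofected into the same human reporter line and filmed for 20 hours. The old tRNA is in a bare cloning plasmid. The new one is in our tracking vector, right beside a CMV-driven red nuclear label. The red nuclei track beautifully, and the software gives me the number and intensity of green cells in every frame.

A quick ranking could condemn the new tRNA for something its vector did. Only that tRNA shares a plasmid with a strong Pol II unit, which can leave severalfold fewer cells showing Pol III activity, perhaps under 2% by my last frame. Plentiful red nuclei and ordinary green intensities would conceal the handicap.

I need both tRNAs in the bare backbone, with the nuclear label delivered on its own plasmid. I will first make sure that backbone hides no mammalian selection cassette. Reversing the label is a poor bet, since convergent and tandem placements share the problem. A weaker promoter is my fallback.

For each tRNA, I will film bare, combined and co-transfected conditions at the same copy number, padded with promoterless DNA. Label-only wells will set my threshold, and a tracking vector with a dead promoter will reveal any size penalty. I will compare green cells over all live cells at 12 and 20 hours, plotting intensity apart from that. This effect has not been widely tested, so those wells must tell me whether it operates here.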